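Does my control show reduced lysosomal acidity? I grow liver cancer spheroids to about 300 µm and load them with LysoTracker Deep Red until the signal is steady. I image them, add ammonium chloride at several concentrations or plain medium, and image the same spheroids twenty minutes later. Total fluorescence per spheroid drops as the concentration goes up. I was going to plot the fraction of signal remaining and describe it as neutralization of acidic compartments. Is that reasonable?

The twenty-minute interval is what settles this, and your interpretation is reasonable.

When spheroids spend days in a drug, total Deep Red mostly reports how much viable tissue is present. The dye gathers in the living outer layers, so both slowed growth and killing lower the total relative to vehicle. A falling curve then says little about the lysosomes in any one cell.

You are comparing each spheroid with itself minutes earlier. There has been no time for a growth difference to develop, and a brief pulse of ammonium chloride at ordinary working concentrations should not kill appreciable tissue. It does raise lysosomal pH within minutes, which releases dye that was held there by acidity.

Go ahead with your plot. Subtract background, divide each spheroid's second reading by its first, and divide that ratio by the average ratio for the medium-only wells to allow for bleaching and handling. Keep the dye concentration and imaging settings constant. Describe the result as reduced acidity without assigning pH values, because LysoTracker intensity is not a calibrated pH measurement.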